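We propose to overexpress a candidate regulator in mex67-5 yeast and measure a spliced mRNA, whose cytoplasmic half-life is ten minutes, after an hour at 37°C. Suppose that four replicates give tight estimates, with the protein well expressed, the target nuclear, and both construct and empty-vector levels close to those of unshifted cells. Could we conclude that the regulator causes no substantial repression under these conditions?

Reviewer's comment: A null result against a heavily perturbed control makes me pause, since the perturbation may have consumed the response already. With export blocked, the nuclear exosome can deplete mature mRNA until further repression is invisible. The remedy then is mex67-5 rrp6Δ, harvested while the control retains ample spliced transcript. Findings differ among laboratories, so each target's control level needs checking.

Your supposed result supplies that check. Masking requires a depleted control, and yours stays abundant. After six half-lives, only about 2% of the old cytoplasmic message remains, so leftovers cannot explain the signal. A severalfold drop would be plainly visible.

I support the conclusion. Proceed with the single mutant, and report repression as 1 − construct/empty vector, with its confidence interval.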